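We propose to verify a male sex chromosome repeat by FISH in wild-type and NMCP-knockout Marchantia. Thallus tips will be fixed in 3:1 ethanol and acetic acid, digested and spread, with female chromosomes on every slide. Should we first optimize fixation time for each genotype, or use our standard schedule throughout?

Reviewers will ask about nonspecific hybridization, but the female chromosomes already control for it. The proposal also resembles a riskier design, in which one probe must reach its target in differently organized, fixed samples. Unequal access can then masquerade as absence. Indeed, in nuclei lacking the lamin-like protein NMCP, routine formaldehyde treatment can abolish this repeat's signal, and dropping to 0.1% restores it, possibly because fewer crosslinks obstruct the probe.

That failure depends on formaldehyde, however, and this preparation contains none. Ethanol and acetic acid fix by precipitation, without crosslinking proteins to DNA. Such spreads are precisely how one checks whether a blank mutant still carries the repeat. I recommend the second option: fix both genotypes on the standard schedule, hybridize them together and score the repeat as usual.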